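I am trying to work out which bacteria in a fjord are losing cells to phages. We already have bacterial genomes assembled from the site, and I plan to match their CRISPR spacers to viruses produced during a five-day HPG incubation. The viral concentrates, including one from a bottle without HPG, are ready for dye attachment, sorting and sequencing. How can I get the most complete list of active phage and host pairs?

Every pair depends on one thing first: individual virions must shine enough to cross the sort threshold. After a standard half-hour click, many may not, and spacer matching cannot restore phages you never collected.

Label for six hours with oxygen excluded and AF647-picolyl-azide at only 0.1 µM. This can improve contrast while leaving amplifiable DNA. Rinse the concentrates three times with 0.02 µm-filtered PBS over 100 kDa membranes, and purge all solutions with argon. Each fresh 250 µL mixture also needs 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Keep it sealed with little headspace, dark and at room temperature.

Rinse, counterstain with SYBR Gold and hold cold, sorting within 12 hours against the equally treated control. Freeze in liquid nitrogen, lyse with alkali, perform multiple displacement amplification, then sequence, assemble and match spacers.

Evidence for the timing is limited, so check separation against 30-minute portions of both concentrates. An unmatched host may still be infected, particularly by RNA viruses or those with genomes under 10 kb.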